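An A260/230 reading of 0.3 would make most people repeat a DNA extraction. Yet soil-kit extracts of phenolic-rich roots can read that badly and still support fungal PCR at working dilution. A purity cutoff discards them untried.

A glycopeptide library builder can be equally wasteful. If it exports only sugars catalogued in its modification database, others disappear despite having been identified. Both screens check conformity to a convention, and useful material that doesn't conform is lost.

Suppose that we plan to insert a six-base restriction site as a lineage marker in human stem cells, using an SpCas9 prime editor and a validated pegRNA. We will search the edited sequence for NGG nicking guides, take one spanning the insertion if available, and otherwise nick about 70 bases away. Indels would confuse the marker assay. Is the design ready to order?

Our convention is NGG, and weaker PAMs are the untried extracts and uncatalogued sugars. Few targets can span so short an insertion, so this search may send us prematurely to the distant guide, which nicks unedited DNA and tends to add indels.

Amend the plan first. NAG, though weakly recognised, can support a useful edit-specific (PE3b) nick. Experience with it is minimal, so activity must be measured.

1. Search the edited sequence, on the strand opposite the pegRNA protospacer, for both NGG and NAG.
2. Prioritise guides whose PAM or nearby protospacer bases depend on the insertion, preferring NGG when selectivity is similar.
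3. Use leftover slots for NGG guides nicking 40–100 bases away.
4. Sequence replicates, including untreated and pegRNA-only cells.
5. Choose the best insertion-to-indel ratio among guides that improve editing and meet the indel ceiling. Failing that, use the pegRNA alone.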